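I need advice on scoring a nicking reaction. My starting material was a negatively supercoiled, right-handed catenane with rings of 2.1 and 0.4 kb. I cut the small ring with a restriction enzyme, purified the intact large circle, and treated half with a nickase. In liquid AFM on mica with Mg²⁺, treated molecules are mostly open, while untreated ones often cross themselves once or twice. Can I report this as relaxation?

Cutting away the small ring left you with an unlinked plasmid, so the usual reading holds. Nicking can increase clustering when a right-handed link induces a positive loop that negative supercoiling would otherwise oppose. Your circles have no partner to induce that loop.

Count self-crossings per molecule in both samples, compare the distributions, and report the shift toward open circles as consistent with relaxation. Low counts in the untreated sample are normal, since deposition with Mg²⁺ removes most plectonemic crossings. A routine agarose gel will show whether nicking was complete.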